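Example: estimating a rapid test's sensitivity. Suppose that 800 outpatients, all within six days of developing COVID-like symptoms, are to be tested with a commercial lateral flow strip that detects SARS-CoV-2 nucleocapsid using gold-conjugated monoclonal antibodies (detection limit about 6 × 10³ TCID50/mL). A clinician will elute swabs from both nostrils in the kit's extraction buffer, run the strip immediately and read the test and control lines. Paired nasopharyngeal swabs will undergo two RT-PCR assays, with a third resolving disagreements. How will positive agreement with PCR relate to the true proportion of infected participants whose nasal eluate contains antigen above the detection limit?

This is a one-step sandwich assay, and early illness brings the highest viral loads, so a hook effect is worth considering. It would require enough nucleocapsid to occupy the gold conjugate and the capture line separately, leaving almost no bridges between them. Such strips generally detect antigen at tens to hundreds of picograms per millilitre, whereas saturating the antibodies takes roughly micrograms per millilitre or more. Swab material is diluted in buffer, and even an exceptional sample approaching that range would usually give a weaker line that still counts as positive. Hooking should therefore cost a negligible share of positives.

Positive agreement will closely track the proportion of infected participants whose nasal eluate exceeds the detection limit. The resolved PCR result identifies nearly all infections, and the strip detects nearly all those with enough antigen. Samples near the limit will fall either way, because it is not a sharp threshold. If about 80% have sufficient antigen, agreement will be about 80%, with the misses concentrated among low-load samples that PCR can still detect.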